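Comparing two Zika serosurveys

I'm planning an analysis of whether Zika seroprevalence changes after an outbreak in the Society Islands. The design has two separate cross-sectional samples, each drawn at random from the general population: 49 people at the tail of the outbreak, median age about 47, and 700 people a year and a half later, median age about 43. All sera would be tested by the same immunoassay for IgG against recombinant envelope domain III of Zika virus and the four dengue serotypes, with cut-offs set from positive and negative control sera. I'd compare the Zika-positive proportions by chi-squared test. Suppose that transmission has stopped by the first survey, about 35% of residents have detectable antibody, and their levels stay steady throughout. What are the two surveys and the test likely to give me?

A random cross-sectional sample estimates the proportion of residents with detectable antibody, with a precision set by its size. Domain III is a relatively virus-specific antigen, and both surveys use the same assay and cut-off method. With transmission over and antibody levels steady, both are estimating the same 35%.

Could the first sample contain too many heavily exposed people and create an apparent decline? That would be a systematic problem if they were recruited from clinics or badly affected neighbourhoods, but yours are drawn at random from the general population. Any imbalance is then chance, about as likely to go down as up, and the test allows for it. The four-year gap in median age is also too small to matter much for a newly introduced virus to which all ages were susceptible.

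The first survey should give about 17 positives out of 49, with a standard error near 7 percentage points and a rough 95% sampling range of 22–48%. The second should give about 245 out of 700, with a range of roughly 31–39%. Expected cell counts are ample for chi-squared.

You are therefore likely to get two estimates near 35%, commonly several points apart, and a non-significant test about 95% of the time. Report the difference with its confidence interval, roughly 14 points either way, as showing no evidence of a change in seroprevalence.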